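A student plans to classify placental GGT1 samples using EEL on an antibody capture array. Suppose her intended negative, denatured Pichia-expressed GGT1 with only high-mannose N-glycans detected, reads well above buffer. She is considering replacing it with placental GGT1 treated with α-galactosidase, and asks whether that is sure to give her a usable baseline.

What goes wrong if she keeps the yeast protein?

It inflates the cutoff and can hide real positives. EEL can bind this material, although results differ between labs.

Is the digest sure to work?

No. It is the first replacement to try, but lacking the textbook ligand does not guarantee background signal.

What should she do?

She should verify digestion, then run the digest, a known positive and buffer in triplicate at two or three working inputs, confirming equal capture by antibody. She should adopt it only if it stays at background while the positive binds.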